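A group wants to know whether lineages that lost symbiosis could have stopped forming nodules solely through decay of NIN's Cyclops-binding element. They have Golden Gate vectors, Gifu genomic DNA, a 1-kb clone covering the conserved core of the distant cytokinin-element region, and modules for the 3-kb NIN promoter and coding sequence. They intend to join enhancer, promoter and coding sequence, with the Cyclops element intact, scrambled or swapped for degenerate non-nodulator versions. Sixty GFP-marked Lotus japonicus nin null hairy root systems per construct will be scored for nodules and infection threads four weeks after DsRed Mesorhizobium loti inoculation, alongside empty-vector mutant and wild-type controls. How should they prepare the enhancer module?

The 1-kb clone is the quickest starting point, and a distant enhancer is needed because the proximal NIN promoter can support infection without restoring nodule formation. Conservation of the core, however, does not show that it carries everything the surrounding region contributes.

Suppose the intact construct restores nodules while the scrambled and non-nodulator versions fail. Variation among insertion sites is an unlikely explanation across sixty root systems, GFP identifies transformed roots, and the empty vector reveals any background. Yet the same pattern would arise if trimming the enhancer had removed sequences that normally compensate for a weak Cyclops element. A construct expressing barely enough NIN could collapse after a mutation that the native locus would tolerate. The intact control would still work, and the group would conclude that decay of one element suffices when they had really removed two inputs. Whether the flanks provide such support is uncertain, but the word “solely” depends on it.

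Suppose instead that every version forms nodules. Moving the enhancer next to the promoter might exaggerate its influence, although that risk applies to either fragment length. Scoring infection threads with DsRed bacteria will at least distinguish full rescue from uninfected organs. If no version forms nodules, the wild-type control will show whether inoculation worked, but an inadequate enhancer would leave the whole comparison uninformative.

The short fragment thus risks both a misleading success and an empty experiment, and showing that it rescues with the element intact would remove only the second risk. A longer fragment cannot recreate the whole locus, but it retains more native input for the modest cost of amplification and cloning from DNA already available.

They should amplify a broad cytokinin-element region from Gifu DNA, roughly 5 kb including the core and both flanks, and use that same module in every construct. Any internal Golden Gate sites should be removed by single-base changes outside conserved motifs. Loss of nodulation would then support, though not prove, the sufficiency of Cyclops-element decay.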